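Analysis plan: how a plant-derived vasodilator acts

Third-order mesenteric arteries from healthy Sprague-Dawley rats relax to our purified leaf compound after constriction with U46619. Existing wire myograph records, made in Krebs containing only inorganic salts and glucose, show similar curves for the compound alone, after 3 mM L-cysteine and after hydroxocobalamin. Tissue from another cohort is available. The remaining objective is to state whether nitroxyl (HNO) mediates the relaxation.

Excluding HNO from the existing records could mistake a failed test for a negative one. In this tissue, unchelated Krebs can let authentic HNO donors escape freshly added cysteine, and EDTA restores their inhibition. Resistance to hydroxocobalamin does not validate the cysteine arm, and neither would success in diseased arteries. We will report those records as inconclusive, with their buffer composition.

The new cohort will be studied entirely in 26 µM EDTA. Matched segments will receive the leaf compound or Angeli's salt, five minutes after either vehicle or 3 mM cysteine. Because metal contamination varies and the supporting evidence involves just one donor, Angeli's salt must be inhibited for the experiment to be accepted.

The endpoints, each with a confidence interval, will be ΔpEC50 (vehicle minus cysteine, giving a fold shift of 10^ΔpEC50) and the change in maximal relaxation. A rightward displacement or a reduced maximum will each suffice.

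In an accepted experiment, an unaffected leaf compound will weigh against extracellular HNO. An inhibited one will support HNO, although direct reaction with cysteine will remain possible.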